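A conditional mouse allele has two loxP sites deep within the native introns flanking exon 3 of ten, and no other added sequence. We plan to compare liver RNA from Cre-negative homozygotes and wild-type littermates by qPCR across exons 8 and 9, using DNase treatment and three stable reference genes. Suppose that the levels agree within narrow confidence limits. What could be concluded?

Model answer: Genomic contamination is the obvious worry, but DNase and a junction-spanning assay address it.

Measuring far from an insertion can mislead if the insertion redirects splicing, because defective messages still get counted. An artificial intron within an exon can do this: its donor joins the next native exon, dropping the remainder of the host exon even before Cre. Reports are mixed, so those alleles each need that junction checked, and a site where skipping shifts the frame.

That route, however, requires an added donor inside a split exon. This allele adds only loxP sites, well away from the splice junctions, and exon 3 remains whole. The ordinary conclusion stands: the unrecombined allele gives essentially normal mRNA levels in liver.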